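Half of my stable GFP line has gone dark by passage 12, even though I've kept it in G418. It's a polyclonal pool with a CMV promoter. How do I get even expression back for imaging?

Sort the pool for GFP, or go back to an early vial and sort that. The likeliest cause is CMV silencing, together with dark cells outgrowing bright ones. G418 only selects for the resistance gene, which usually has its own promoter, so raising the dose rarely helps.

Collect a narrow band of moderate brightness, avoiding the top few percent, which tend to grow poorly and show overexpression artefacts. Expand, sort again after two weeks if needed, and freeze plenty of vials straight away. Expect some drift to return, so thaw afresh every six to eight passages.

For more uniform expression, or if you have no sorter, plate at about 0.5 cells per well in 96-well plates. Keep two or three clones that stay even for a month, since any one clone can be unrepresentative.

To check for silencing, give a spare well 2 mM sodium butyrate for 24 hours. Returning fluorescence points to silencing, while no response could mean either DNA methylation or a lost cassette. Don't use treated cells for experiments, because butyrate alters chromatin broadly.

If the sorted cells also fade, remake the line with an EF1α or CAG promoter and puromycin resistance linked to GFP through an IRES, delivered by lentivirus or piggyBac. Selection then maintains the transcript you actually want.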